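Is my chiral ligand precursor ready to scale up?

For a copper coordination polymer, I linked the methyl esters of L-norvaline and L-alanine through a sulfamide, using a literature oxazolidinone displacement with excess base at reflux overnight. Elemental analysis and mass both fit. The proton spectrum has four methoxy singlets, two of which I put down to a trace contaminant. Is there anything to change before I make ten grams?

Diastereomers share a mass and elemental composition but can give separate NMR signals. Your four singlets may therefore mean substantial epimerization, which hot base can cause even under literature conditions. Integrate them, then spike with the D-alanine version to check, because evidence for these particular esters is lacking.

For scale-up, keep heat and base apart. Prepare the sulfamoyl chloride by heating one hydrochloride with sulfuryl chloride, base-free. Add the other salt to the isolated crude chloride in ice-cold dichloromethane, then triethylamine, and stir for just half an hour at room temperature. Remeasure the ratio afterwards.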